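To find genes involved in antibiotic resistance, you can spread pooled E. coli mutants around a spot of drug and collect whatever grows in the cleared zone. Two days usually suffices. With sulfonamides, though, resistant mutants grow so slowly that you need about a week, and an earlier look suggests there are none.

Now consider mutant mice with deficient uterine glands and a weak response to progesterone. Give them the implantation signal LIF on the standard day, and rescue seems impossible. Give it a day later, when the uterus has caught up, and embryos attach. Both the bacteria and the mice are capable, and both fail an examination timed for someone faster.

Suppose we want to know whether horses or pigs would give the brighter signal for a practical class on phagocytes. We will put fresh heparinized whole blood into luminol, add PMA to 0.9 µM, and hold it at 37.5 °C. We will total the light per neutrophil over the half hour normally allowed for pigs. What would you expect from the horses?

Notice that one contestant has supplied the finishing time for both. Whenever that happens, the other loses credit for everything it does late. Our half hour is the two-day plate inspection, or the standard day of treatment. So expect the horses' total to fall short of their real output, and the class might be told that horse neutrophils are weak on no good evidence.

You couldn't deduce the size of the lag from bacteria or mice. It is a particular finding, still thinly documented and unexplained, that horse blood treated this way peaks at about 50–60 minutes, whereas pigs are reported to peak at 10–15. At half an hour, the horse tubes will still be brightening. Follow both species for at least 90 minutes, with a reading every 5, and carry on if a curve is still at its highest. Compare their brightness only once both have passed their peaks.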